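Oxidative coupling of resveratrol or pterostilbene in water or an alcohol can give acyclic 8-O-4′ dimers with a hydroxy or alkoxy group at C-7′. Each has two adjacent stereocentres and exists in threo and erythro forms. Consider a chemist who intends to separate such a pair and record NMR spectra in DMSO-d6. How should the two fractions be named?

The fractions are named by comparing their carbon shifts. The familiar rule that threo has a distinctly larger H-7′/H-8′ coupling fails in this solvent, where both forms give about 6–7 Hz.

Measure two isomers bearing the same 7′ substituent, keeping conditions and referencing identical. Identify C-7′ and C-8′, for example by HSQC and HMBC. The isomer in which both resonate further downfield is taken as threo on the authority of earlier literature. The gaps are only about 0.5–1 ppm, and offsets between spectra can be as large, so absolute thresholds are unsuitable.

Next, obtain both proton spectra in acetone-d6. Measure the coupling at H-8′, because a hydroxyl can split H-7′ further. Resveratrol-derived alcohols give about 7 Hz for threo and 6 Hz for erythro, whereas a separation in ethers or pterostilbene-containing alcohols should be treated as a bonus.

Where the proposed threo isomer shows the larger coupling, adopt the assignment. Where the values coincide or run the other way, mark it as tentative and obtain an authentic standard or a crystal structure.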